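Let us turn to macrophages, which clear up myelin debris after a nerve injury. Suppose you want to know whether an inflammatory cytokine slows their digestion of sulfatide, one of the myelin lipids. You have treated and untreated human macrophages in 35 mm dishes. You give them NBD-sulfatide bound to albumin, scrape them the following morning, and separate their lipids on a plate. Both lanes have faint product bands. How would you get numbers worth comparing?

Think about how you get another negatively charged molecule, DNA, into a cell. You package it with a cationic reagent, and the same trick works for sulfatide. Take 5 nmol of the dry fluorescent lipid up in 1.5 µL methanol, stir in 1.5 µL FuGENE HD, and put that into the medium of one dish. This can triple or quadruple what albumin delivers. That figure isn't established for macrophages, so try both carriers and check survival and uptake per milligram of protein.

Now, where were your products when you scraped the cells? Mostly in the waste flask, because cells export them. So allow 6 hours for loading at 37 °C, wash, and collect the fresh medium after an 18-hour chase. Concentrate its lipids on a C18 column and run those on your plate with standards.

Be careful when you read it. Macrophages can liberate the labeled fatty acid even without arsylsulfatase A. If you want to say anything about that enzyme, look for the galactosylceramide band as well.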